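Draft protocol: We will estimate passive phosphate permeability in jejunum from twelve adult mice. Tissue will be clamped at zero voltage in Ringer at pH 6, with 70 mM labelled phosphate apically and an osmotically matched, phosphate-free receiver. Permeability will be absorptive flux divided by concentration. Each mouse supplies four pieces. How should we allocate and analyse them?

Comments: Osmotic water flow dragging solute along is the obvious worry, but the baths are matched.

The calculation also assigns a whole flux to one route, which misleads when something else supplies a substantial part. Total iron likewise overstates the mass of magnetic nanoparticles once citric acid has dissolved some of them. At 1–2 mM phosphate, even scarce, saturated carriers can supply much of jejunal flux, and reversing the gradient is necessary before calling it passive.

Your donor, however, holds 70 mM. Diffusion grows with concentration while carrier flux stays capped, and at this level mouse jejunum passes similar amounts each way. The usual calculation is appropriate, and all four pieces can serve as replicates.

1. Run every piece in the absorptive direction.
2. Divide each steady flux per unit area by donor concentration.
3. Average the four values within each mouse.
4. Report the mean and confidence interval across twelve animals.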